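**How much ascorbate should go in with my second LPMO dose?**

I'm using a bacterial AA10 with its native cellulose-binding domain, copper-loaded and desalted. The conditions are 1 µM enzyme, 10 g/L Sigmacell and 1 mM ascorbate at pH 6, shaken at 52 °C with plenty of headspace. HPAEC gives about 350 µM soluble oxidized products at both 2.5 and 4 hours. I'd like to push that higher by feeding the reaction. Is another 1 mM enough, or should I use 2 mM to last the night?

**Best answer**

Quite possibly you need none. Start by trying 1 µM fresh enzyme on its own.

It seems as though ascorbate should be finished after four hours of heat and air, but enough reducing power can persist to drive another dose of LPMO. The protein may be what quit, probably from oxidative self-damage. If so, even 1 mM more ascorbate can leave you with less product than enzyme alone would. The suspected reason is that it makes extra hydrogen peroxide, which attacks the enzyme you just added.

You have two flat time points, so the stall is real. Your product-to-ascorbate ratio is 350/1,000, or 0.35, whereas using it all for cleavage would give about one. That doesn't prove there is some left, since side reactions consume it and HPAEC misses oxidized ends on the solid. With a binding domain and your loading, though, most product may well be soluble.

To find out, keep the stalled slurry mixed while dispensing five tubes:

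- Tube A gets nothing.
- Tube B gets 1 µM copper-loaded LPMO.
- Tube C gets 1 mM ascorbate.
- Tube D gets both additions.
- Tube E gets 1 mM ascorbate and 10 g/L more cellulose.

Shake them for around 20 hours, filter, digest the liquid with an endoglucanase, and quantify the oxidized dimers and trimers. Multiply each result by its final volume over its original volume, then subtract A.

If B rises while C and E don't, you had dead enzyme. **Feed ascorbate with the enzyme only if D beats B.** Do this again before a third dose, as the reductant won't last forever.

The evidence here is thin, and the penalty differs between enzymes. I also can't say whether a small ascorbate top-up would help, but an extra tube would let you check.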